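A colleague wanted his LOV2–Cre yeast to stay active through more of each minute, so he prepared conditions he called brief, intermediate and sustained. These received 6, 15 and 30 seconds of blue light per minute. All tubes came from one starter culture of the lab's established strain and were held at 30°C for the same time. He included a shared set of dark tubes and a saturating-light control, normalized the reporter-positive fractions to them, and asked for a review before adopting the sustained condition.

His analysis is appropriate. Extra screening would be needed if he had prolonged activity by mutating LOV2. Substitutions that alter recovery often raise activity in darkness, and their effect on a fusion's shutoff can be much smaller than in the free domain. Each mutant would then need its own dark baseline. Findings on that point vary between labs, so it should be checked directly whenever a new variant is made.

Here, every tube came from the same culture and contains the same protein. Only the lamp program differs, and that cannot have changed the background accumulated before the tubes were split. With time and temperature matched, the shared dark tubes are a valid baseline for all three conditions.

He should go ahead, calculating (light − dark)/(ceiling − dark) for each schedule and reporting the dark fraction once, with the variation among replicates. If the sustained condition gives the conversion he needs, he can adopt it. No additional constructs or kinetic fitting are required for that decision.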